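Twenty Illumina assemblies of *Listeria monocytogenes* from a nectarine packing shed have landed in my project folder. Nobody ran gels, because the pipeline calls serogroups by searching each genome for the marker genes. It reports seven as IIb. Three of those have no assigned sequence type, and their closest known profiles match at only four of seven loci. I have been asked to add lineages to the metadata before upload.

I could convert serogroups to lineages with a lookup table, but the software searches for the same markers as the bench PCR and inherits its blind spot. ORF2819 gives a IIb call in lineage I and also in some lineage III strains. Deeper coverage would just find the same gene again. Since lineage III can be abundant where fruit is packed, those three unfamiliar genomes stay "unconfirmed, I or III possible" for now.

With only four matching alleles, none meets the six-allele rule for joining a clonal complex. I have assemblies, so I will call core-genome MLST alleles for them and for references from lineages I through IV, calculate pairwise allele differences, and build a neighbor-joining tree. Each gets the lineage of the references it clearly falls among. Isolates with established types can take their known lineages directly.

I know of no dependable rate for this mismatch, so I will not guess the outcome. If one groups with III, I will upload "lineage III," record "in silico serogroup IIb" separately, and leave serotype blank.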